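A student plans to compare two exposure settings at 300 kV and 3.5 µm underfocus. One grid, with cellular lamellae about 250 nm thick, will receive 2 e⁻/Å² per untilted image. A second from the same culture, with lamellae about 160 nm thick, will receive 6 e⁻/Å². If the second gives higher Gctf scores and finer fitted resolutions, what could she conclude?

The groups differ both in the signal collected and in the depth over which it is averaged. Counting more reduces random error, whereas averaging across unlike layers can remove detail that no count recovers. In a lamella, the range of defocus from top to bottom probably does this to the outer Thon rings. Her second grid is thus favoured regardless of exposure, and she risks crediting dose with the whole improvement.

Dose can account for a higher score, but from about 1 to 9 e⁻/Å² it hardly shifts the fitted resolution of untilted lamella images. The finer fits would point to thickness. She should use both doses on each grid, measure local thickness in tomograms, and compare doses only at matched thickness, keeping score and resolution separate. To extend her fits, she should plot resolution against thickness and try milling down to the value that meets her needs.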